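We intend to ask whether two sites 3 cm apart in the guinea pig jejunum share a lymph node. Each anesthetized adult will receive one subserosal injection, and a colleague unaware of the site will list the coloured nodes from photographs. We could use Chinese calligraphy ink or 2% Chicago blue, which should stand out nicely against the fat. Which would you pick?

Your question is about overlap, and a label can create overlap by itself. If it seeps sideways as it drains, the area you have labelled is larger than the area you injected, and distinct sources appear to feed the same destination. Should that happen between your two sites, your colleague would faithfully record a shared node that isn't shared. Blinding would not catch it.

In the mouse intestine, Chicago blue and Evans blue at 2% spread along the wall, lymphatics and nodes too far for clean assignments. Calligraphy ink keeps to the injection site and still arrives at the node in seconds. Guinea pigs are larger and may differ, but that is good reason to try the ink first.

Be particular about which ink. AMI calligraphy ink works in mice, whereas India ink and graphite give a spot and no visible drainage. The explanation hasn't been established, so an ingredient list can't identify an equivalent.

In a pilot animal, use the ink as sold and raise a 10 µl subserosal pocket with a fine needle, bevel up. Film from before the injection and photograph at one minute. Proceed if the deposit stays well short of the second site and you can follow a dark lymphatic from it into a node.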